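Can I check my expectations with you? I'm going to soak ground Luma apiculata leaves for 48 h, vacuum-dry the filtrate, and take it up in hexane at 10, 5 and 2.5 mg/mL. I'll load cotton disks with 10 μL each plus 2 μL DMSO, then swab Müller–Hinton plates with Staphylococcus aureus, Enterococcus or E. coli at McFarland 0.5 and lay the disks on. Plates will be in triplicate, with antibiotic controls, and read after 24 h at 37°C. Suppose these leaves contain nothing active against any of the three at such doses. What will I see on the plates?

Your extract disks carry hexane and DMSO as well as leaf material, and the antibiotic controls won't tell you what those solvents do. The question is whether either can reach the bacteria at an inhibitory concentration for long enough to leave a halo.

Liquid hexane can damage bacterial membranes, but you are putting only 10 μL on an exposed, porous disk. It boils at about 69°C, and most will evaporate within a few minutes, while you are swabbing the plates. It is also barely soluble in water, so any remainder will escape into the air far more readily than it spreads through agar. A halo would require sustained exposure several millimetres from the disk, which is very unlikely here.

DMSO does stay behind and diffuse, but it generally takes concentrations of several percent or more to inhibit these organisms. Your 2 μL falls to roughly 1% once it has spread into 0.2 mL of agar, about the volume within 4 mm of the disk's centre, and it keeps diluting. That is too little to give a measurable zone. Residual extraction solvent should be less important still after vacuum drying and redissolving.

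With nothing active at 100, 50 or 25 μg per disk, you should see lawns growing right up to the edges of all the extract disks for all three organisms, with no trend across doses. The Enterococcus lawn may be finer than the others, and the disks may leave a slight green or brown stain, but neither is inhibition. The antibiotic disks should give clear zones wherever the strain is susceptible. Let the hexane flash off before placing the disks, and record the result as no zone. A disk with only hexane and DMSO would document the solvent baseline, and I would expect no zone there either.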